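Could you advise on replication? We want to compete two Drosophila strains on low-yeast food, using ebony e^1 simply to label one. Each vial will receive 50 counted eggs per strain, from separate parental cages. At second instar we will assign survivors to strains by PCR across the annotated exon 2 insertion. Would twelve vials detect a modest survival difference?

Interbreeding won't blur your labels, because the parents are kept apart and the offspring are sampled as larvae. Your sample size does assume, however, that a recorded mutation is physically where the record puts it. When a stock departs from its record, mutant DNA can read as normal, and replication only repeats the error. Your labelled larvae would be credited to their rivals, suggesting a crushing defeat even with equal survival.

The e^1 insertion is an unreliable label for PCR, since some stocks yield a wild-type-sized band there, for unknown reasons. Findings are mixed between labs, so run your dark adults beside the other strain first.

If the bands match, use e^11, a confirmed deletion of about 500 bp with no detectable Ebony protein. Map it, flank both breakpoints, and look for about 400 bp against a 900 bp wild-type product. Outcross it to the strain being labelled for about six generations, then set the number of vials from the variation in a pilot.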